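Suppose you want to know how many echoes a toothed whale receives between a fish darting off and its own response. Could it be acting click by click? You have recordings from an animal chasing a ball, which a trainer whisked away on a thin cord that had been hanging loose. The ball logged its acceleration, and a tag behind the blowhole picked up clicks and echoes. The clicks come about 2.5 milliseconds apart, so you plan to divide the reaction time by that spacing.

Start counting where the echoes show the ball beginning to recede. Take the sound envelope after each click, convert delay to range by multiplying by half the sound speed, and stand those strips next to one another. You will see the range fall and then climb. The point of that V is your zero. Keep only sharp turns, find when click intervals start lengthening more often than chance predicts, and then divide.

Why not start at the jolt inside the ball? Think about that loose cord. It has to straighten, and then it swivels the ball toward the pull. The sensor feels all this, but a swivelled sphere returns nearly the same echo. If that takes 100 milliseconds, you have counted forty echoes that carried no news, and you may have doubled your answer. Missing the apex by a click or two is trivial beside that. Let the accelerometer tell you how hard the trainer pulled.

I have two cautions. We only infer that the animal misses the early motion, so check that the echo stays steady then. Also, the apex comes once the ball matches the whale's speed, so your count may run somewhat low.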